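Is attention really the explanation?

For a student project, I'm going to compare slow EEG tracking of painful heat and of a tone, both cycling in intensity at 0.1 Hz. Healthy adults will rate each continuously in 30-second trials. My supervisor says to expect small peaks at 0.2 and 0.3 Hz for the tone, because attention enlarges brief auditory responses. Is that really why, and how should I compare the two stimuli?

That explanation is possible but unproven, as is a separate task process. Rating does add those harmonics, so summing could overstate slow auditory tracking.

Record both stimuli unrated as well. From every trial, subtract its 0.5-second running mean, then restore that mean after a 2-second median filter and a Gaussian (1-second full width at half maximum). This removes transients.

Compare 0.1 Hz alone, using average log power near Cz minus the mean of the bins on either side. Expect a strong fundamental for painful heat and no consistent one for the tone, and present rating-dependent harmonics separately.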